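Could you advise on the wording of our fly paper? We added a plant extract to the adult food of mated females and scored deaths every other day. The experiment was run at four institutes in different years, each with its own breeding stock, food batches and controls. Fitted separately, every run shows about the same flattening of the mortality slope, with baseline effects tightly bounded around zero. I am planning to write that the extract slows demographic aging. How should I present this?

Go ahead with that wording, specifying mated females under the conditions tested. The label is unsafe when it rests on a lone cohort, since slope and baseline can trade places in a repeat however small the original P value. Your slope effect has already recurred in direction and size across independent populations, which is the evidence the claim needs. Show survival curves and hazard ratios first, then tabulate each institute's baseline hazard and mortality doubling time, ln(2)/slope, with intervals. No further run is needed to support the sentence.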